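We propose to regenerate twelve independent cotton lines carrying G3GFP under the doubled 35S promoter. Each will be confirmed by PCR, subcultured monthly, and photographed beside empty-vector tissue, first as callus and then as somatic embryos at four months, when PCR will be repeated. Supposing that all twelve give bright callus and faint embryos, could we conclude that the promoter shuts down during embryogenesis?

Most reviewers would ask whether faint embryos were untransformed escapes, but your repeated PCR covers that.

My concern is that a single reporter is being asked to speak for a promoter across a change of cell identity. Light output depends on the protein as well as on transcription. Wherever the cells themselves change between measurements, the reporter's performance may change too, and one reporter alone cannot separate those explanations.

Here the transition is from callus to embryo, and any decline peculiar to G3GFP would be recorded as promoter shutdown. Agreement among twelve lines would not help, since they all make the same protein.

In fact, G3GFP does go pale in cotton somatic embryos, for unknown reasons, whereas sfGFP and Clover remain strong at four months with the same vector and doubled 35S promoter. All three look strong in callus. The evidence comes from one cultivar, but it makes the variant your first suspect. Low 35S activity in early zygotic embryos would not rescue your conclusion, because it need not hold for somatic ones.

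Please add several independent sfGFP lines in an otherwise identical construct. Image both sets as callus, stage-matched embryos and regenerated organs, keeping the settings fixed and subtracting the empty-vector background. If both fade, you have grounds to investigate the promoter or tissue. If the ratio of G3GFP to sfGFP drops across lines after differentiation, report the variant as the likely cause.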